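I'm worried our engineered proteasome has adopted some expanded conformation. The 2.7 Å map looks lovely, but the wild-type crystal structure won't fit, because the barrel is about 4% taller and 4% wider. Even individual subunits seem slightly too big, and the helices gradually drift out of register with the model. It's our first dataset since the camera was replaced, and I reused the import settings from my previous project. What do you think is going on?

Your pixel size is almost certainly about 4% too large, carried over from the old camera. A real conformational change wouldn't stretch the individual subunits and helices uniformly.

Ask the facility for the new calibrated value. Meanwhile, divide the voxel size by 1.04 in ChimeraX and adjust it in small steps, refitting the crystal structure to maximize correlation. Everything should fall into register.

Then correct the import, checking voltage, spherical aberration and dose too, and redo CTF estimation and refinement. You can keep your particle picks. Rescaling alone leaves CTF errors, so reprocessing may improve the map, although your current 2.7 Å is really about 2.6 Å. Restart any model building from the crystal structure, and warn anyone else using the old settings.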